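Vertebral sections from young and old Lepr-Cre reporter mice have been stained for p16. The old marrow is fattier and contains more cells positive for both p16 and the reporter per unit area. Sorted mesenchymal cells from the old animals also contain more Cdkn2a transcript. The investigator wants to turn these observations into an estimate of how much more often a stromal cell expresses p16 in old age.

Begin with what produces a counted cell. The reporter is inherited, so it labels stroma (s), descendant adipocytes (a) and other cells (o). If each type has N cells per area and a positive fraction r, the pooled count is

T = Ns × rs + Na × ra + No × ro.

The investigator wants rs. Yet T can rise through Na or ra while rs stays fixed. Conversion of stroma into fat is enough whenever adipocytes stain more often. One total cannot distinguish these explanations.

Sorted-cell qPCR supplies no missing term. It averages transcripts over a mixture from which most mature adipocytes have disappeared.

The terms must therefore be measured directly. Add perilipin to identify adipocytes and LepR antibody to identify perilipin-negative stroma. Assign nuclei in z-stacks, because adipocyte rims mimic stromal cells. Count N and positives P for each type in each animal. Then r = P/N, and that type's share is P/T.

The desired estimate is rs(old)/rs(young), calculated within each sex and reported beside the changes in N. Adipocytes can dominate T after repeated injury, but whether they do in aging must come from these counts.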